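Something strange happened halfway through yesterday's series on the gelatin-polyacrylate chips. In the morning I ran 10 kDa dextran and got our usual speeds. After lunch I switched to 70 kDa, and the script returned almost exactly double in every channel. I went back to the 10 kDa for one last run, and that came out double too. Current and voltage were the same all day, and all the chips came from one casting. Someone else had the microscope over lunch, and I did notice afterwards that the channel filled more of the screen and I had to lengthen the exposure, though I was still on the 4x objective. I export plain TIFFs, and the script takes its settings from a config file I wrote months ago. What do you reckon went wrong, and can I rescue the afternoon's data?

Someone probably left a 2x magnification changer engaged. That enlarges and dims the image, while your config's old pixel size doubles every speed. The data should be fully recoverable.

1. Compare the channel width in pixels between morning and afternoon TIFFs. A ratio of two confirms the scale change.
2. Divide the configured µm per pixel by the measured ratio in a copy of the config, then rerun the afternoon files, scaling any pixel-based tracking limits too.
3. Check that the longer exposure didn't stretch the frame interval. Your corrected final 10 kDa run should match the morning's.

Similar corrected speeds for both dextrans are reasonable if electro-osmosis dominates. In future, have the script check its scale against the known channel width.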